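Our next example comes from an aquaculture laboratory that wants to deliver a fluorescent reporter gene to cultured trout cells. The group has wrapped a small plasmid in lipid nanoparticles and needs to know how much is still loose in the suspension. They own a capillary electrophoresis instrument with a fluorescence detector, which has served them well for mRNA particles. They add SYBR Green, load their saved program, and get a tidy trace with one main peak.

Reverse the polarity and suppress electroosmotic flow before you interpret anything. In practice, you rinse the capillary with a dynamic neutral coating, then apply about −10 kV while pushing forward at 0.6 psi. Loose plasmid now reaches the detector well before the particles.

Why abandon a program that worked? The dye apparently gets inside intact particles, so they glow as well. With positive voltage and pressure on bare silica, free mRNA separates from that glow, but free plasmid lands on top of it. Our trout researchers could read their tidy peak as perfect packaging or as abundant loose DNA, and the trace would justify neither conclusion.

Once you have an early peak, test its identity. Extra plasmid should enlarge it, and breaking the particles with propanol should move signal into it. Those checks matter because the evidence covers only a few formulations and a plasmid near 3 kb. Finally, get concentrations from standards in a matching matrix. Packaged DNA shines more dimly, so simple area percentages exaggerate the loose fraction.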